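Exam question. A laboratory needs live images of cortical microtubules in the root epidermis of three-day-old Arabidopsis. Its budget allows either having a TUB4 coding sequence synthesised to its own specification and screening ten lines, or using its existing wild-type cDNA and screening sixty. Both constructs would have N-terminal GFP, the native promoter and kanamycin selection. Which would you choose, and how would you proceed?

Model answer. The choice is between changing a protein and sampling more insertions of the same one, for a marker that works only after assembly into a polymer. Independent insertions mainly vary how much protein is made. If the target tissue incorporates that protein poorly, the fault accompanies it into every line, and a larger screen mostly repeats the failure.

Wild-type GFP-TUB4 has this limitation. It labels microtubules above ground but remains cytosolic in roots across independent lines. Sixty transformants would probably consume the budget without yielding a usable root marker, and their well-labelled shoots might encourage still more screening.

The laboratory should choose synthesis, and specify alanine in place of Thr166, numbered from tubulin's own first methionine. This is an empirical remedy: T166A gives strong root labelling, and loss of phosphorylation at the site is the likely but unproven explanation. The full-length sequence should follow GFP, under about 1.5 kb of TUB4 promoter. The ten lines should be assessed in root epidermis by counting filaments that cross a line drawn over the cell and dividing by its length, with an independent label confirming their identity. Although no growth defects are reported, the chosen T166A lines should be compared with untransformed plants for root elongation, skewing and twisting.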